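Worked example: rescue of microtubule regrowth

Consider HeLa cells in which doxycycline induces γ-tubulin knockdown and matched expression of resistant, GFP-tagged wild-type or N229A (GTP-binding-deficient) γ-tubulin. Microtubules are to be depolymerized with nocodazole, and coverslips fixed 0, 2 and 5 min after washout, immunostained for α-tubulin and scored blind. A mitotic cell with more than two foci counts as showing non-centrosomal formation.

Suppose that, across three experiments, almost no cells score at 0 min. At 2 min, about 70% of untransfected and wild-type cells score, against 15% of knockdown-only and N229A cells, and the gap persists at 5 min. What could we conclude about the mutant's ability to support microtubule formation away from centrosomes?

Nocodazole clears microtubules, and after washout new ones grow from nucleation sites as small, bright asters. Two centrosomes account for two foci, so additional foci indicate growth elsewhere. Could these be broken-off fragments? Pieces would have to detach, move away and form distinct foci within 2 min in most control cells, which is implausible as the main source. The nearly blank 0 min samples also argue against surviving remnants.

We can conclude that N229A fails to rescue non-centrosomal microtubule formation in mitotic cells. At matched expression, wild type restores the normal 70%, whereas the mutant stays at the knockdown level of 15% and has not caught up by 5 min.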